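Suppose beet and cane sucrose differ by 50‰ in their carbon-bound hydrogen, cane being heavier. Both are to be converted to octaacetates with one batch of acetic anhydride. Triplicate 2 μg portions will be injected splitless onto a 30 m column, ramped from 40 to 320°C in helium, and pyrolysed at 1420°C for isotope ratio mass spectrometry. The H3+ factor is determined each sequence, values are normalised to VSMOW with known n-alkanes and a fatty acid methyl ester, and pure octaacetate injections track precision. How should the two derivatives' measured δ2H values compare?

Let's count hydrogens first. Sucrose has 22, of which 14 sit on carbon and eight on oxygen. Acetylation removes those eight and adds eight acetyl groups carrying 24 hydrogens. Our derivative therefore has 38, and only 14 carry the beet or cane signal. With identical acetyl contributions, the difference becomes 50 × 14/38, or about 18‰.

Does the anhydride do anything else that matters? Because it is in excess, isotope effects could make the incorporated acetyl differ from the bulk reagent. But these are secondary effects for hydrogen, and both sugars undergo the same reaction with the same batch. Water and ordinary work-up solvents won't appreciably exchange the sugar's carbon-bound hydrogen, and complete acetylation leaves no hydroxyls to exchange.

Now we follow the sample through the instrument. Helium is inert, but a hot liner could lose some of this heavy ester, and the column partly separates its isotopologues, which whole-peak integration handles. The molecule is also much richer in oxygen than our standards. At 1420°C, however, a conditioned reactor should send that oxygen to CO and the hydrogen to H2, with no nitrogen or halogen to divert it. Our 2 μg contains about 110 ng of hydrogen, an adequate amount, and the H3+ correction handles its contribution to peak-size dependence.

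We could still have a compound-specific offset, which repeat octaacetate injections wouldn't reveal unless its true value were known. Yet both samples are the same compound at the same loading, so that offset largely subtracts out. Even a shared 20‰ fractionation would change our difference by only about 0.4‰. Erasing it would require the two to behave differently by about 18‰, and we have no reason to expect that.

So we should measure cane octaacetate about 18‰ heavier than beet, comfortably resolved at a typical precision of roughly 2–3‰. Multiplying that difference by 38/14 recovers the original 50‰.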